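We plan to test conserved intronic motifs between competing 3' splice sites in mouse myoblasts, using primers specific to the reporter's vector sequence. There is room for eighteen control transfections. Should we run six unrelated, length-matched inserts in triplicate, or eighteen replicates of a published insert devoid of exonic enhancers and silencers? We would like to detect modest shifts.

Endogenous transcripts are the usual worry, but your primers exclude them.

The larger issue is trusting one reference to do nothing. If it acts like the treatment, real effects are hidden, and repetition only measures the bias more precisely. In some leukaemia lines, a kinase inhibitor's supposedly inactive control compound kills more cells than the inhibitor does, and nobody knows why.

Your published insert could be similarly misjudged. In human cells, an insert without exonic signals can still contain an intronic element and suppress the intron-proximal site. I can only suspect this in myoblasts, but you would then miss equally suppressive motifs.

Choose the six, making the published insert one of them if it passes screening. Check each, with its junctions, against conserved intronic motifs as well as exonic ones. Because some active sequences escape that search, compare their splicing directly: a suppressor should show more distal use than the others. Take the panel's average as baseline, and judge modest shifts against the spread among sequences.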